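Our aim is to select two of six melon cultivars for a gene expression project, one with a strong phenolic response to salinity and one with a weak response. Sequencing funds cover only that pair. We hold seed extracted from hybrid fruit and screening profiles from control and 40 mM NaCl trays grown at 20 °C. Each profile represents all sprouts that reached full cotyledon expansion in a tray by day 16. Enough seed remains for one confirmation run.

Early and late sprouts from every tray will be sampled separately, and cultivars will be ranked within each cohort. Sprouts that become ready a week apart can differ in phenolics more than salt makes them differ, and they need not share a salt response. The existing profiles could thus favor a cultivar that salt merely delays, or label one weak because only one cohort responds.

1. We will germinate about 200 seeds of each lot to set the windows, then sow replicate single-cultivar trays so that even the smaller cohort yields about 0.1 g of dry tissue.
2. Around day 6, we will remove only sprouts with fully expanded cotyledons. Around day 14, we will repeat this, tallying and discarding overgrown ones. Salted trays may have one or two days longer. If readiness is continuous, daily picks will go into windows fixed beforehand.
3. Each tray's cohorts will be counted, weighed, frozen, freeze-dried and assayed individually. We will take the same organs throughout and record root and shoot lengths, since late shoots may be much shorter.
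4. Models for each compound and class will contain treatment, cohort, cultivar and all interactions. Tray will be random because its two samples are not independent. We will not rank on total phenolics, where opposite differences can cancel.
5. We will report salt effects within cohorts, together with the late share of dry mass, w. Whole-tray concentrations will be calculated from the early and late values as C = (1 − w)E + wL, then recalculated with that cultivar's control w to expose the contribution of mixture.
6. The selected pair must contrast within the same cohort, which will then be the one sampled for RNA.

The basis for this approach is slim and cultivars can behave oppositely, so this run will check the pattern in each lot. It cannot tell whether cohort differences reflect genotype, germination speed or length of exposure.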